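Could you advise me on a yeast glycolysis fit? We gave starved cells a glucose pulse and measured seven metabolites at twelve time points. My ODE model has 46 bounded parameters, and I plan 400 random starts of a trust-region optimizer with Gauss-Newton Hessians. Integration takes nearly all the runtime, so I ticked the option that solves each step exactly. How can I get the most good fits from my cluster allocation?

Time courses like yours leave many parameter combinations barely determined, and Gauss-Newton only approximates the curvature along them. Exact steps probably follow those errors more faithfully, and they usually yield fewer successes per gradient evaluation, even with free linear algebra. I would confine each step to the gradient–Newton plane.

Given gradient g and Gauss-Newton matrix B, let v hold the distances to the bounds that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Obtain −H⁺ĝ by SVD least squares, and orthonormalize it with ĝ into Q, dropping one if they are parallel. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ within the trust radius, then move by DQq. If that crosses a bound, take whichever truncated, reflected or constrained gradient step predicts the largest decrease. Keep your bounds plausible.

Experience differs between labs, so first pilot both solvers from identical starts. Count runs ending within two negative log-likelihood units of the best pooled fit, and inspect that count both alone and divided by total gradient evaluations. Keep your current setting if it clearly wins.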